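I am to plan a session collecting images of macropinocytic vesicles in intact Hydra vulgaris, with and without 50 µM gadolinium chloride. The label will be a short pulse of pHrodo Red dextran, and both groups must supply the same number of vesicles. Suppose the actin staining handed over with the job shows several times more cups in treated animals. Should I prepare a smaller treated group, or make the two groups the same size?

I need vesicles, but the staining counts cups. In this system, gadolinium can markedly increase cups without detectably increasing labeled vesicles, so dividing my animal number by the cup increase could leave me well short.

Nobody knows why the counts disagree. The extra cups might stall or abort, or their vesicles might be too new or too poorly acidified to light up. In any case, a cup count depends on how long cups last as well as how often they form, so it cannot give me a rate of completed uptake.

I will measure cargo as follows.

1. I will use intact animals for the baseline. Amputated columns threaded on a filament already have frequent cups and show no clear increase at this dose.
2. I will incubate animals for 20 minutes in about 5 µg/ml pHrodo Red dextran (10,000 MW), with or without 50 µM GdCl3.
3. I will wash them in Hydra medium, anesthetize them in 2% urethane and image immediately, because urethane is cytotoxic.
4. I will count puncta over the same area in each animal.
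5. I will divide my vesicle target by the mean control count per animal and round up. That is my starting size for each group, though treatment could raise or lower the yield.

These counts cannot separate failed closure from failed detection. If my conclusion comes to depend on that, I will let the drug act first, then pulse both groups with pH-insensitive dextran, ideally alongside pHrodo in another color. I will score cups, vesicles and total internalized signal after washing and after a short chase. If a gain appears only with the insensitive dye or the chase, I will first try changing tracer or timing.

I will prepare equal groups, and shrink the treated one only if my cargo counts show a repeatable gain.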